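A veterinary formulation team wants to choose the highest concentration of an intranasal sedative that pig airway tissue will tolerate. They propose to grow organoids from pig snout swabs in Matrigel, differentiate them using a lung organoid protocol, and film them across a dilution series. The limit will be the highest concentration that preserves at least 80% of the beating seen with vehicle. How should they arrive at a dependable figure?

The limit comes from a ratio: the beating fraction with drug divided by that with vehicle. As the denominator approaches zero, a handful of organoids decides the answer.

That denominator depends on how the cultures develop. Human nasal organoids, unlike lung organoids, are mostly solid during expansion, and those staying solid barely ciliate. Either cilia might require an inner cavity, or cavities and cilia might both follow maturation. Pig cultures that grow solid could have the same difficulty.

This suggests enlarging the lumens first. Expand for ten days, give four days of Advanced DMEM/F-12 containing solely 1% each of HEPES, GlutaMAX and penicillin/streptomycin, then give 6–10 days of PneumaCult-ALI with 10 µM DAPT. Renew these last two media on alternate days.

Human lines ciliate densely this way, but findings are inconsistent across laboratories, so any gain in pigs needs checking. Run directly switched wells from the same passage, and count hollow and beating fractions of all organoids 10 and 14 days after expansion.

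The team should dose well-ciliated cultures, using pretreatment only if it clearly increases that denominator.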